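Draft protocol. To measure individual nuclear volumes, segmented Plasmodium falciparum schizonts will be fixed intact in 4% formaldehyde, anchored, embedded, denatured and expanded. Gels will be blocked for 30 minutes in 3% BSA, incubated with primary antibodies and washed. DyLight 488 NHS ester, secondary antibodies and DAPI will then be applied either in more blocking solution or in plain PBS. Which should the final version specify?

Comments. The options look interchangeable because both include a block. Yet exposing a specimen to an additive beforehand is different from having it present during staining, and the mixture around a general stain can decide what is prominent in the image.

In this system, even blocked gels show mainly protein-dense structures when dyed in plain PBS. BSA in the dye solution gives outlines of the red cell, parasite and nuclear membranes, through a mechanism that remains unknown. Without those outlines, two touching nuclei are more easily measured as one large one, inflating the mean volume. Specify the blocking solution, and continue as follows.

1. Dilute the dye to 10 µg/mL in 3% BSA/PBS with the secondary antibodies and DAPI.
2. Shake gently for 2.5 hours at room temperature in the dark.
3. Wash three times for 10 minutes in PBS with Tween-20, and re-expand in water.
4. Acquire stacks at 0.2–0.3 µm spacing, confirming that each nucleus has a rim.
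5. Subtract the NHS channel from DAPI, making sure that nuclear interiors are not eroded.
6. Build surfaces with an automatic threshold and inspect them for merged or split nuclei. Report these DNA-based volumes as expanded, or divide by the cube of the measured linear expansion factor.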